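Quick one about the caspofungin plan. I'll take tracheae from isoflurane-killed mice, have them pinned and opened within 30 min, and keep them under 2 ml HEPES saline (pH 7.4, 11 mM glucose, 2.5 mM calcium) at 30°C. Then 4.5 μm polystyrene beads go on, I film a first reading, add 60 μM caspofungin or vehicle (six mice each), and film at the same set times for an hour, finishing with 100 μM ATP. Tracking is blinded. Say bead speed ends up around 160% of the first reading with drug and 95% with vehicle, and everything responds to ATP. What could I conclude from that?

You could conclude that 60 μM caspofungin speeds up cilia-driven particle transport in isolated mouse trachea. Going to 160% against 95% is roughly a 1.7-fold effect relative to vehicle, and that would be convincing provided it is reasonably consistent across the six mice in each group.

My first thought was whether the tissue could produce this by itself, since a freshly opened trachea can speed up as it recovers from dissection or slow down over an hour under saline. But your vehicle tracheae have the same anaesthetic, dissection, bath, liquid addition and filming times, so they measure that drift directly, and it comes to about 5% downwards. For recovery to explain the result, it would have to add some 65 percentage points in the drug group alone, and nothing in the protocol would make it do that. The ATP responses also show that both groups still have working, responsive cilia at the end, so the gap isn't due to the controls dying. Drift doesn't change the interpretation, and blinded tracking guards against picking faster beads in the treated preparations.

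For the analysis, average the beads within each trachea, express each time point relative to that trachea's first reading, and compare the groups with the mouse as the unit, giving six per group. A repeated-measures model or one prespecified summary, such as mean speed over the hour, will do. Show the absolute starting speeds alongside the normalised curves and give a confidence interval for the difference.

Faster ciliary beating is the likely explanation, although what you have measured is transport, so I would write: "Caspofungin (60 μM) increased particle transport velocity on mouse tracheal epithelium ex vivo to about 160% of baseline, compared with 95% for vehicle." The plan supports that sentence as it stands.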